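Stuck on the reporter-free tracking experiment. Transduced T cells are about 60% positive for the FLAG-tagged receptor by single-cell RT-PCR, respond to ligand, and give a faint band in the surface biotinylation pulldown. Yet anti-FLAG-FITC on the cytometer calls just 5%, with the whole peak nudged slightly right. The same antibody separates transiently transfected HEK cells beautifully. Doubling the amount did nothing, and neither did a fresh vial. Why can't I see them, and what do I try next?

Most likely, the receptor is on the surface at too low a density for FITC to resolve. The whole peak shifting fits that, so 5% only counts the tail crossing your gate. Transient HEK cells express far more, and extra antibody can't help once binding is saturated.

Try anti-FLAG-PE or APC, or biotinylated anti-FLAG followed by streptavidin-PE for more signal. Stain unfixed cells for 30 to 45 minutes on ice with a viability dye, and compare median fluorescence with identically stained untransduced T cells. Rest them without ligand overnight, in case the receptor internalises.

If separation remains poor, try another clone, such as L5, or labelled ligand, which bypasses a masked tag. Failing that, use RNA flow to identify transduced cells, or switch to 3xFLAG.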